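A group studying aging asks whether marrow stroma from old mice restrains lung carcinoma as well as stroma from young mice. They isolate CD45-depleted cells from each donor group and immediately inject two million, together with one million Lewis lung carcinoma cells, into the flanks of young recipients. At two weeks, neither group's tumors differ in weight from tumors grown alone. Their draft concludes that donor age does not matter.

**How can such similar weights arise?**

Both preparations might be inactive, but active stroma can also give this picture when too much is injected. Inhibition that is plain at a stroma-to-tumor ratio of 1:10 can dwindle at 1:1 and vanish at 2:1. The reason is unproven, although subpopulations might counteract one another at high doses. With no suppression from young cells, the group could not have detected its loss with age.

**Which experiment would address their question?**

They should first reduce the stromal dose twentyfold, to 100,000 cells, leaving the tumor dose unchanged. For each donor age, they should make that the main comparison and include 1:1, 2:1, and tumor-only groups. About twelve recipients per group, with tumors weighed near day fourteen, is a reasonable start. Ages are then compared directly at matching doses.

**How far can they trust that starting ratio?**

Support is limited and inconsistent across laboratories, and another tumor or donor age may shift the response. They should reproduce their best dose with new donors and restrict any negative claim to the doses examined.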